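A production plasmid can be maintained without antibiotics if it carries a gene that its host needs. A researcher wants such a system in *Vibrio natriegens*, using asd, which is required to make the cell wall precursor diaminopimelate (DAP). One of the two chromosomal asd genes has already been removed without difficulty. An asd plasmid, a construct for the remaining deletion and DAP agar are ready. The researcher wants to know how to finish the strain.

**1. Which step comes next?**

Introduce the plasmid, with asd constitutively expressed and free of the editing construct's guide target and homology arms. Only then remove the remaining chromosomal gene, verifying by PCR and sequencing.

**2. Why not finish deleting on DAP agar first?**

Expect no mutants that way. This species seems unable to substitute external DAP for its own, perhaps through poor uptake.

**3. How could you check this, given that uptake is unmeasured?**

Also edit empty-vector cells on DAP. Obtaining deletions only in complemented cells implicates failed feeding rather than failed editing.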